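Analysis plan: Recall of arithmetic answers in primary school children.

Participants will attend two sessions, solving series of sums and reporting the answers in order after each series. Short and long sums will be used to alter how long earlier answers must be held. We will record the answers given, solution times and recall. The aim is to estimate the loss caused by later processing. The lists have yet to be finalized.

The natural first choice is to reorder a fixed set of lengths and regress recall on delay. However, long sums tend to impair children's recall of their own answers without lengthening those answers' retention. A fixed set gives these harder answers shorter delays, concealing forgetting even when positions are balanced.

We will therefore assign lengths independently, allow the number of long sums to vary, and counterbalance orders over sessions. Recall will be scored against the child's stated answer. We will cross-tabulate accuracy by position, own length and subsequent long sums, discarding delay contrasts unmatched on position and own length.

The primary model will be logit(P) = child intercept + categorical position + session + b × own sum long + d × subsequent long sums. We will report b as the own-sum cost and d as forgetting, checking d by position and session before pooling.

If omitting b moves d toward or above zero, we will suspect masking. Because the mechanism is untested, we will explore whether errors favor intermediate totals over equally near numbers. We will not interpret d as pure decay, since later sums also interfere.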